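More "plant pathogen" DNA in a grass pot needn't mean more grass disease. The category includes parasites of any plant, and one fungus, probably living on overlooked moss, can drive a treatment difference that unplanted controls don't explain.

Likewise, silicone sheets used to sample pollutants in tissue absorb some fat, whose pollutants inflate the reading. Uptake varies among organs, so each sheet needs its own correction. Both totals include an unintended contributor.

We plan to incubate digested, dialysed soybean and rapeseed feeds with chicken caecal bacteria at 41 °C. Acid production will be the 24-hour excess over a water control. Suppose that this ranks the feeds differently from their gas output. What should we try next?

This calculation also gives one source credit for a whole total.

| Case | Target | Possible extra |
|---|---|---|
| Pots | Grass pathogens | Moss parasite |
| Sheets | Pollutant in silicone | Pollutant in fat |
| Cultures | Newly made acid | Feed acid |

Food acids can survive dialysis, so suspect that they are inflating one feed's score, although gas and acid needn't agree anyway.

An endpoint excess cannot establish production, because the acid may have started high and fallen. Repeat the run, sampling every vessel immediately after inoculation, including a digested, dialysed water control. Compare those baselines, acid by acid, to test the suspicion. Subtract each vessel's own starting concentration from its final one, then subtract the control's change, and rank the feeds on that.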